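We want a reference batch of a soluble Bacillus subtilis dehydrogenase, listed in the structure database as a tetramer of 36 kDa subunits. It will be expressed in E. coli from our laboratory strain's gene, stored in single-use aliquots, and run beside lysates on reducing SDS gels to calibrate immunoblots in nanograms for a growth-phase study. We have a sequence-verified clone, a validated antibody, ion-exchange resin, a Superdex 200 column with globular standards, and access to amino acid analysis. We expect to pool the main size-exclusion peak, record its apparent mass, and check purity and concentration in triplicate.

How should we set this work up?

The batch has a narrow job, which is to put a known mass of the right polypeptide on a gel, where it should transfer and bind antibody like the native protein. That makes several of the usual purification worries irrelevant.

The protein might not elute near 144 kDa, since the database assembly need not be the form in your buffer and elution depends on shape as well as mass. However, SDS and reductant should turn dimers and tetramers alike into the same 36 kDa chains, so a surprising apparent mass would not alter a calibration in nanograms. Lost activity or a missing cofactor would be equally harmless. A laboratory strain can also carry a variant allele, but your clone is verified and comes from the strain you presumably intend to blot. A modification made only in Bacillus could affect recognition, though nothing here suggests one.

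Errors in the assigned amount matter more. Dye assays respond differently to different proteins, and bound nucleotide can inflate ultraviolet absorbance, but amino acid analysis largely avoids both problems. It does count contaminants, and a host protein of similar size, such as E. coli GAPDH, could hide under your band. I think that is a small risk with good overexpression and two different separations, and a few percent of contamination would be less than ordinary blot variation. Single-use aliquots deal with repeated thawing, while running standards beside the lysates controls for differences between membranes.

I would go ahead as planned. Purify by ion exchange and Superdex 200, pool the main peak and record its apparent mass as a description of the batch. Make your triplicate checks, take the concentration from amino acid analysis corrected for purity, and freeze the aliquots for use as a dilution series on each gel.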